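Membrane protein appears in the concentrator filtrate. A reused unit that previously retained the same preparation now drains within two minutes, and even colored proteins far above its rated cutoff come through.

The membrane has almost certainly cracked or lost its seal. Rapid draining and the passage of large colored proteins indicate a physical leak, so discard the unit. Keep the filtrate, because the protein in it is probably still usable.

1. Put the filtrate and remaining retentate on ice. Rinse the old chamber with a little detergent-containing buffer and pool everything.
2. Rinse a new unit of the same type with water, then sample buffer. A brief spin with a large colored protein or blue dextran in a spare unit shows what normal flow and retention look like.
3. Concentrate at 4 °C in 5–10 minute spins, mixing gently between them and staying within the rated g-force for your rotor.
4. Check the first filtrate by A280 against buffer, or by SDS-PAGE, and keep all fractions until the protein is accounted for.
5. Confirm quality by size exclusion or activity, especially if the sample warmed up.

The usual causes are drying during storage, scratching with a pipette tip, excessive g-force and harsh cleaning. If you reuse units, dedicate each to one protein, store it wet at 4 °C in 20% ethanol if compatible, and never let it freeze. Before loading, spin buffer through and reject any unit that drains much faster than it did when new.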